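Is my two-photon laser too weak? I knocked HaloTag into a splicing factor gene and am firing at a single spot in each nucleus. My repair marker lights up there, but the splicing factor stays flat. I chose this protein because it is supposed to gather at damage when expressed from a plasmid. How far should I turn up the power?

Hold the power steady, since your marker confirms damage. At native levels, your factor may be nearly all busy splicing, whereas plasmids supply spare molecules. Extra lesions would not fix that shortage.

Compare vehicle with hour-long pretreatments that can free it: 50 μM DRB to block transcription and, separately, 100 nM spliceostatin A to block splicing. Also try roughly tripling expression. Film immediately after firing.

Spots under all three interventions suggest limited free protein, without proving normal recruitment. Evidence across proteins is thin, so check that the drugs speed photobleaching recovery in undamaged nuclei.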